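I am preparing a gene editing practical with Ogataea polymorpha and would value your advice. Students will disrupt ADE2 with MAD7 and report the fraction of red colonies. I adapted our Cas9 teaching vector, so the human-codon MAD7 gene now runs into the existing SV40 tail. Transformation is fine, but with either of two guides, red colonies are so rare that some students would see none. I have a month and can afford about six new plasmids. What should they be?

A red colony appears only after the nuclease has been made, entered the nucleus and cut ADE2, and repair has spoiled the gene. Your fraction merges all those steps, so poor delivery can look just like poor expression.

Delivery depends on that SV40 tail, a nuclear localization signal. In Komagataella phaffii, it can leave MAD7 about ten times less effective than the signal from that yeast's Set7 protein. The tempting alternative, host codon optimization, may eliminate editing and depress colony numbers.

1. Obtain a second human-codon MAD7 gene, since different optimizations can perform severalfold differently.
2. Pair each gene with SV40, the K. phaffii Set7 signal and an Ogataea candidate, placing one signal just before the stop codon. This takes five new plasmids and reveals interactions between gene and signal.
3. Transform equal DNA amounts, using one promoter and your better guide throughout.
4. Record colony yield and the color of 40–70 randomly chosen transformants per construct.
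5. Repeat the best combination before class, and sequence several red colonies.

Let your plates choose the signal. Set7's advantage is only narrowly established and cannot be assumed in another species.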